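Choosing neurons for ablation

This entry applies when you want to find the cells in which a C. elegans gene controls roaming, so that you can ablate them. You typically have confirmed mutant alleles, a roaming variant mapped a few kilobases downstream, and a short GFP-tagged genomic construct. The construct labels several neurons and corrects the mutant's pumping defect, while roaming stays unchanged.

1. Rescue roaming first by co-injecting overlapping fosmids, about 10 ng/µL each, extending 25–40 kb both upstream and downstream. Adding only the mapped DNA could miss distant elements that do not vary between strains.
2. Compare single-fosmid and marker-only lines, to learn whether the combination is needed.
3. Trim each end after rescue succeeds, because these starting lengths reflect just one locus.
4. Tag the gene within DNA that still rescues roaming, and pick candidate neurons from that pattern. The short reporter may omit the very cells you want.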